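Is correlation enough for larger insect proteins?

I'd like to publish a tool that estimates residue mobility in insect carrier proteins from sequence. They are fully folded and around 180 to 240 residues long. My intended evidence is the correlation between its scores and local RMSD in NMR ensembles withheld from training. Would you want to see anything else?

Best answer: I'd want a baseline of PSIPRED states, with coil = 3, strand = 2 and helix = 1. Several familiar disorder and B-factor tools don't significantly beat it on partly disordered chains of 50–150 residues. That isn't established for larger, folded proteins, so measure it on yours. Pair the two Spearman correlations by protein and give the median difference, confidence interval and signed-rank test. Control for predicted disorder and end distance too, as the baseline may not replace them. Use 0.7, borrowed from smaller proteins, as a rough upper median, and claim better ranking only if you clearly win.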